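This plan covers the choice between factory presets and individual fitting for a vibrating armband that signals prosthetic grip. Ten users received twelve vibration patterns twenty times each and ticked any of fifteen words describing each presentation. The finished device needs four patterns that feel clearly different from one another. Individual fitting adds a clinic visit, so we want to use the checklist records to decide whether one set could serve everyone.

The natural first step would be to correlate users' word frequencies and prescribe individual fitting if they match poorly. That could waste clinic visits. Users may notice the same contrast while one calls it "flutter" and another "hum," and removing word baselines leaves that mismatch intact. Presets depend on whether the same patterns feel far apart.

We will therefore tabulate each user's word proportions by pattern, omitting unfelt trials. From each centered, unstandardized table, we will keep principal components covering 95% of the variance and compute the 66 Euclidean distances between patterns. We will then correlate these distances for every pair of users.

If agreement is high, including within clusters of patterns, we will divide each user's distances by their maximum, average across users, and shortlist four patterns that are well separated in both the average and the individual matrices. If it is low, we will favor individual fitting only where users' own distances replicate across random halves of their trials.

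Because checklist distances have little validation, users will try distinguishing the shortlisted patterns before we commit.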